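A short peptide list from a rapid protein digest is easily misread as a poor sample. Often the peptides are there, but retain more uncut sites than the database search allows, so their sequences are never tried.

Similarly, a drug-binding site may be dismissed because excess drug fails to block its labelling by a reactive analogue, although real sites can behave so, possibly when the analogue binds more strongly. In each case, the definition of a hit excludes some true hits.

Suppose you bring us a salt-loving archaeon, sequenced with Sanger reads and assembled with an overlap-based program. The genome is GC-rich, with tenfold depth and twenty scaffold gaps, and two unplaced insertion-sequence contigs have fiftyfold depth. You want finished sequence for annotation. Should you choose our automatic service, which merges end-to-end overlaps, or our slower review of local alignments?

The automatic service defines a hit just as narrowly, and narrow definitions lose atypical cases wholesale. Here the definition is terminal agreement, and the atypical cases are contigs representing about five loci each. With the Newbler assembler, such contigs often end in one locus's flank, so real bridges fail elsewhere and gaps look unfillable. We would suspect the same of your assembler. Finding that an unaligned tip matches another gap's flank would test this.

Choose the review. We search 1,000 bases of each flank and accept correctly oriented overlaps above 95% local identity despite a mismatching repeat tip. Unlike a recovered peptide, the contig then needs editing, so we cut off that tip, retain your unique flank, and merge with each overlap represented once.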